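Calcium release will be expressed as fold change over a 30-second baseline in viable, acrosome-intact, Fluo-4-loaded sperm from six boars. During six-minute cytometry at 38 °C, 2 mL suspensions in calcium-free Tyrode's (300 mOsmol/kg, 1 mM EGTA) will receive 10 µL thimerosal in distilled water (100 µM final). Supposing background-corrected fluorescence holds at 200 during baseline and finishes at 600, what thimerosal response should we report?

Adding water during a recording could disturb sperm osmotically, so the size of that disturbance comes first. Ten microlitres in 2 mL is a 0.5% dilution, lowering osmolality from 300 to about 298.5 mOsmol/kg. Even a perfect osmometer would swell by only about 0.5%, whereas an appreciable hypotonic response would be expected to need a fall of tens of mOsmol/kg. The unmixed droplet touches few cells and disperses within seconds. Mixing might cause a brief blip in the trace, but is very unlikely to sustain a tripling more than five minutes later. Any mechanically opened surface channels would also have almost no external calcium to admit.

That last point depends on the chelator not running out. Nominally calcium-free medium contains roughly micromolar to tens of micromolar contaminating calcium, against 1,000 µM EGTA. Free external calcium should therefore stay in the low nanomolar range, and calcium exported by the sperm will barely change it. Thimerosal at 100 µM is also too dilute to exhaust the EGTA. A rise in viable, acrosome-intact cells is thus reasonably attributed to internal stores.

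Dye saturation could compress the response. Fluo-4 has a dissociation constant of roughly 350 nM in solution, often higher in cells, so a resting calcium level of roughly 50 to 100 nM occupies no more than about 12 to 22% of it. Tripling the signal requires about 40 to 65% occupancy, which is within range. The curvature means that the fluorescence ratio is not an exact concentration ratio, but the chosen measure remains valid.

The response to report is 600/200, a 3.0-fold Fluo-4 signal relative to baseline at the end of the recording. This is equivalent to a 200% increase and is consistent with thimerosal releasing stored calcium. No correction for the added water is warranted.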